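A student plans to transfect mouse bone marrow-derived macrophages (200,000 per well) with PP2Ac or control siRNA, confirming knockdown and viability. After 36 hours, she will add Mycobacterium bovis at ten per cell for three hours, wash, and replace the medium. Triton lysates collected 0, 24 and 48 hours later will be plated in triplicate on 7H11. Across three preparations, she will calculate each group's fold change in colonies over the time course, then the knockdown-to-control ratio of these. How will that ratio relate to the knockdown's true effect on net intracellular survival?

Let's follow the roughly two million bacteria added to each well. Over three hours, some are engulfed and most of the rest are washed away. PP2Ac knockdown could well alter that split, so we might worry that later counts simply reflect uptake. But each group has its own time-zero count. If controls go from 200,000 to 600,000 and knockdown wells from 100,000 to 300,000, both rise threefold and our ratio is one. Uptake cancels unless the burden differs enough to change how the macrophages cope, which is unlikely with a modest shift.

Next we follow the bacteria through the two-day incubation. A few remain outside after washing, and others may leave in dying or detached cells and be discarded with the medium. M. bovis grows slowly, so the leftovers will not overrun the well as a fast grower might. Loss with host cells matters if it differs between groups: to mimic a twofold reduction, one group would have to lose an extra half of its bacterial load. With knockdown viability confirmed, we have no particular reason to expect that, and it should be apparent as a thinning monolayer at harvest.

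Finally, Triton releases the bacteria and we plate them. Mycobacteria tolerate brief exposure to dilute detergent, although some stick to the plastic and some remain in clumps that yield one colony each. These losses lower the absolute counts. A constant fractional loss cancels in the fold change, and a time-dependent loss shared by both groups cancels in the final ratio.

We should therefore expect her ratio to track the knockdown's true effect on net intracellular survival, in direction and approximate size. A value above one means that knockdown favours the bacteria, and a value below one means better control by the macrophages. It measures replication and killing combined, from the end of the uptake period onward.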